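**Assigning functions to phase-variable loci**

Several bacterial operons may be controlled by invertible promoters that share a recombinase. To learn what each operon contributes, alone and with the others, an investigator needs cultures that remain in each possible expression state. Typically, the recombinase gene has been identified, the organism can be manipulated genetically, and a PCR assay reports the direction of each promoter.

Deleting the recombinase and screening the mutants is standard, but it tends to return the starting culture's majority state repeatedly. When orientations are skewed, keep one mutant and restore the enzyme temporarily on a replicating plasmid. Inversion resumes, potentially without its former bias. When PCR shows ample amounts of both orientations at every promoter, drop selection, isolate plasmid-free colonies and genotype them. Each is locked anew, so one parent can furnish even normally rare states. The PCR check matters because loss of bias has been documented only narrowly.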